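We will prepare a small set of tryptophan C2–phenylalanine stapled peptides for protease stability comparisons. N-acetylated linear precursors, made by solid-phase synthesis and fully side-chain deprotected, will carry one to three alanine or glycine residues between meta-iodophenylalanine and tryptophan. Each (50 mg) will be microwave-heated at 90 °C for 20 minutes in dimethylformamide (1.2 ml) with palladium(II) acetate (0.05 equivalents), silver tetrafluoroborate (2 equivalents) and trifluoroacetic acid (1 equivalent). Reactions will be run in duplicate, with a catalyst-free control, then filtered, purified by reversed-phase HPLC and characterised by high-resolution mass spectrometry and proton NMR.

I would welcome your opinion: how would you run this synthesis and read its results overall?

The chemistry suits these substrates. Palladium couples the aryl iodide to the indole C2 position, with silver removing iodide and the acid assisting C–H activation. Acetylation masks the terminal amine, and alanine and glycine offer no side chains that would poison the catalyst. The meta linkage with one to three intervening residues should allow ring closure, although yields will vary with ring size.

The main question is whether the chains will couple to each other. At roughly 0.06 to 0.07 M, the solution is concentrated for a macrocyclisation, so some cyclodimer is possible. However, these short tethers hold the reacting groups close together, and your analysis will distinguish the products. A doubly charged cyclodimer has the same monoisotopic m/z as the singly charged monomer, but its isotope peaks are half a unit apart, and it should separate by HPLC. Any dimer would therefore cost some yield without compromising the comparison.

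The stapled product should be lighter than its precursor by 127.912 Da, corresponding to loss of HI. Simple deiodination gives a loss of 125.897 Da and is easily distinguished. In the proton NMR spectrum, the indole C2 proton should disappear while the indole NH remains, usually shifting downfield and losing its small coupling to that proton. The four phenylalanine ring protons should retain a meta-disubstituted pattern. The catalyst-free control should return essentially unchanged precursor, and the duplicates will show how reproducible the conversion is.

I would run the synthesis as written, using sealed microwave vials, filtering off the silver salts and palladium residues, and recording conversion and isolated yield for each spacer. A single HPLC peak with the monomeric HI-loss mass, a missing C2 proton and an intact indole NH can be assigned as the intended staple and taken forward to the protease comparisons.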